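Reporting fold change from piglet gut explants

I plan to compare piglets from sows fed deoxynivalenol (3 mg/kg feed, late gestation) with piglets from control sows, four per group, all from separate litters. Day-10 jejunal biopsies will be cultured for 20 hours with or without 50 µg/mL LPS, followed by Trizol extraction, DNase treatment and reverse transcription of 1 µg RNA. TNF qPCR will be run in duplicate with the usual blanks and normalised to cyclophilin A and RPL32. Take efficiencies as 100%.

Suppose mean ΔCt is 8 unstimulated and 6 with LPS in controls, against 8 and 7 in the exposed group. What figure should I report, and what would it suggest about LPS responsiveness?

Your controls have a ΔΔCt of 6 − 8 = −2, giving fourfold induction, while the exposed group has 7 − 8 = −1, giving twofold induction.

If that comparison proved wrong despite clean blanks and tight duplicates, I would look first at the reference genes, since neither check detects a biological shift in them. However, a steady effect of maternal diet on cyclophilin A and RPL32 cancels when you compare each piglet's stimulated and unstimulated tissue. To create your result, their combined expression would have to respond to LPS about twofold differently between groups. That is unlikely for two genes with different functions, and with a fixed 1 µg input you can look for the corresponding one-cycle shift in their raw Ct values.

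The other step those controls cannot see is the culture itself, because jejunal explants deteriorate over 20 hours. Deterioration common to both groups would not readily explain the difference, so the exposed tissue would need to fare substantially worse. Equal unstimulated ΔCt values and induction in both groups give no hint of that, and comparable RNA integrity would be further reassurance.

Report fourfold TNF induction by LPS in controls and twofold in exposed piglets, giving a ratio of responses of 0.5, with no difference in unstimulated expression. Calculate ΔΔCt for each piglet, compare the four values per group on that scale, and back-transform the difference and its confidence interval. The result suggests that maternal deoxynivalenol exposure blunts, but does not abolish, the jejunal TNF mRNA response to LPS at 20 hours. How firmly you can say so depends on the spread among piglets, which the means alone do not show.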